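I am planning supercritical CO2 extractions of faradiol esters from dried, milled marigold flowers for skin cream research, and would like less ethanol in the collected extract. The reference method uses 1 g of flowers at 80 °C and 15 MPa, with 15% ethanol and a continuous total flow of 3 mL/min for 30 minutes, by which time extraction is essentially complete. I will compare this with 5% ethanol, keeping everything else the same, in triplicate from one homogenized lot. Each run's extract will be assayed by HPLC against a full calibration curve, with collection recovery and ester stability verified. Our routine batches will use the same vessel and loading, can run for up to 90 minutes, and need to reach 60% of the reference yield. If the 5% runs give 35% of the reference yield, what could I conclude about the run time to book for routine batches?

The time you need depends on what is holding the esters back at 30 minutes. If the weaker solvent is simply leaving the vessel saturated, each further milliliter carries about the same amount, and 35% at 30 minutes becomes 60% at about 51 minutes. If the rate instead falls in proportion to what remains, you reach 60% at about 64 minutes and roughly 73% at 90. Both fit your limit, but both assume that the remaining esters are as accessible as the first ones.

I would trust the 35% itself. One homogenized lot and triplicate runs take care of sampling, while your calibration, recovery and stability checks rule out the main analytical losses. Using the same vessel and loading also removes any worry about scaling up.

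But are the remaining esters as accessible? Milling exposes some material, which washes out quickly, and leaves the rest inside particles or adsorbed to the plant matrix. Ethanol helps release that portion as well as dissolve it, so complete extraction at 15% says little about its release at 5%. Labs report mixed results here, with weaker conditions sometimes stalling at a lower yield and sometimes nearly catching up. Suppose 30% comes out in the first ten minutes and only five more points in the next twenty. You would measure the same 35%, yet even if that slow rate held, you would have just 50% at 90 minutes. One endpoint, however precise, cannot distinguish this failure from success within an hour.

The difference also matters for your ethanol saving. Taking the percentages by volume, 90 minutes at 5% uses 13.5 mL, exactly as much as the reference run. At 60% yield, you use less ethanol per milligram of ester only if you finish within about 54 minutes.

So you could not yet name a booking time, or be sure that 90 minutes is enough. Extend your three 5% runs to 90 minutes, collecting separate fractions ending at 30, 45, 60, 75 and 90. The first preserves your planned comparison. Then book the earliest time at which cumulative yield clears 60% in all three, if it does.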